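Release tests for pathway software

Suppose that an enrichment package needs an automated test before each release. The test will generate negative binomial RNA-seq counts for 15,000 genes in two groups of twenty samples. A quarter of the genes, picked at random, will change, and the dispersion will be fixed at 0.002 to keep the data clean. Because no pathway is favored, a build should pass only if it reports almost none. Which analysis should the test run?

The test should run gene set enrichment analysis (GSEA) in its unweighted preranked form. Twenty samples per group would ordinarily suggest permuting samples with the default signal-to-noise score. However, in simulated counts with dispersions of 0.01 or less, that analysis reports many enriched sets when 10–40% of genes change at random. A correctly written program would fail the test, and generous replication would not save it. Preranked GSEA avoids these false calls on the same counts.

Build the test in five steps.

1. Generate the counts with a recorded seed, drawing each gene independently and choosing the changed genes without regard to set membership.

2. Estimate dispersions with edgeR to verify that the generator delivers the intended value. Some generators take a size parameter, which is the reciprocal of the dispersion and would be 500 here.

3. Normalize the counts and order the genes by a signed score, from most increased to most decreased.

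4. Run preranked GSEA with the weighting exponent set to zero, often called "classic" scoring. The enrichment score then depends only on ranks, and significance comes from permuting genes. Set this option explicitly, since preranked tools usually apply weights by default.

5. Require that almost no sets reach a false discovery rate below 0.05, and repeat over several seeds.

Passing shows that the build stays quiet when nothing is enriched. How well this analysis detects true enrichment at such low dispersion remains an open question, which a separate dataset with planted pathways can explore. Gene permutation is also likely to raise false alarms when members of a set are correlated, so key calls on correlated data need confirmation with a test such as camera.

For this package, gate the release on unweighted preranked GSEA at dispersion 0.002, and exercise the sample-permuting code on a second dataset at 0.3, where the false enrichment is rare or absent.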